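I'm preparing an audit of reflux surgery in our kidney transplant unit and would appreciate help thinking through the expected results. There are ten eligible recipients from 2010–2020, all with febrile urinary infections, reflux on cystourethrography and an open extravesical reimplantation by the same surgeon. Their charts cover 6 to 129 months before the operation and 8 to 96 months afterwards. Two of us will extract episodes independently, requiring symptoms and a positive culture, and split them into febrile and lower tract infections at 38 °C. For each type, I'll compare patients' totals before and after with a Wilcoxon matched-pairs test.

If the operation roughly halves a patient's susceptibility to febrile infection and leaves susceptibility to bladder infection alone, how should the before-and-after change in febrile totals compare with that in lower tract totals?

I start with what a total responds to: infection rate, time observed and the chance that an episode gets cultured and recorded. The windows here vary enormously. Someone observed for 60 months before and 30 afterwards would show half as many infections even if surgery did nothing, and the ranges alone don't tell me which period is usually longer.

Could that reverse the comparison between types? Each patient's windows apply to both. If follow-up is r times the preoperative period, the expected after-to-before ratio is about 0.5r for febrile episodes and r for lower tract episodes. Unequal time can substantially distort either Wilcoxon test, but largely cancels when I compare the proportional changes.

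What else would lower febrile counts selectively? These patients were chosen for surgery because of febrile infections, probably after a bad run. With an ineffective operation, I'd still expect some fall through regression to the mean. That could rival the real effect in patients with short histories, although it matters less over many years. Here it would widen the expected gap.

I also wonder whether infections that no longer reach the kidney will be counted as lower tract episodes instead. That could raise those totals somewhat with bladder susceptibility unchanged, but it again pushes the gap in the same direction.

So, under your assumption, I expect febrile totals to fall proportionally more than lower tract totals, with an after-to-before ratio roughly half as large, or somewhat smaller. With similar windows, that means febrile totals halving or better while lower tract totals stay about level. Shorter follow-up would pull both down, and longer follow-up would lift both. I'd report episodes per patient-year and compare the two rate ratios directly, since separate Wilcoxon tests don't test their difference. Given how patients were selected, I wouldn't credit the whole gap to surgery.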